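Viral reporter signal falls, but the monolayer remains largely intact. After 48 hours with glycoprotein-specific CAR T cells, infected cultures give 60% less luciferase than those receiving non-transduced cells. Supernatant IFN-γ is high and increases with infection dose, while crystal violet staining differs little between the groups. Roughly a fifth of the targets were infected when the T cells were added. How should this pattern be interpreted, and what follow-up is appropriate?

Selective killing of the infected minority would fit. Losing 60% of a fifth removes only 12% of the monolayer, which regrowth easily hides. However, IFN-γ could also suppress viral expression or spread without killing, and both may contribute.

1. Count viral antigen-positive and dead targets by flow at 6, 24 and 48 hours, including floating cells and counting beads. Early, selective death supports killing.
2. Transfer cell-free coculture supernatant to infected cultures, with and without IFN-γ neutralisation. Suppression that the antibody reverses implicates IFN-γ. Block it in the coculture too, adding anti-TNF if rescue is partial.
3. Repeat with most targets infected, when killing should visibly clear the monolayer.
4. Titrate purified virions onto T cells alone and measure IFN-γ at 24 hours. Virions carrying the glycoprotein may trigger the CAR directly, so IFN-γ rising with dose doesn't establish recognition of infected cells.

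Include an irrelevant CAR, uninfected targets and infected targets alone. Until then, describe the result as antiviral activity.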